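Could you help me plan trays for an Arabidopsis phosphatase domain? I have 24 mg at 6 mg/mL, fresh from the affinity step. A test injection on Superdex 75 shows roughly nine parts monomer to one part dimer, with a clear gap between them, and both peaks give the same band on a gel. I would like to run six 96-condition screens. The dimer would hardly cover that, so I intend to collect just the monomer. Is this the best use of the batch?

A chromatogram taken just after purification may be far from equilibrium. Your dimer could overtake the monomer within days, so give it the chance.

Keep 10 mg at 4 °C without diluting it. Fractionate the other 14 mg today, omit the valley, and screen the separate pools immediately.

Inject equal volumes of the reserve daily for at least three days, calculating dimer area/(monomer area + dimer area). One overnight check can miss most of the rise. Check for clipping and disulfide links on reducing and nonreducing gels, and stop waiting if the ratio never moves, void material grows or recovery falls.

At the plateau, have your plates ready, fractionate the reserve and set all six screens straight away, matching the monomer's mg/mL and temperature. Flash-freeze the surplus in small aliquots.

Keep the pools apart even if each regenerates the other. Such drift makes speed important, since perhaps only one will crystallize, and only while fresh. Experience with this is too narrow to predict which, so give both equal effort.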